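What else do I remove when I leave something out? I've been reading about the ligase HUWE1, which attaches ubiquitin supplied by a carrier protein. With a truncated ligase, omitting the carrier can stop the reaction even when that carrier cannot hold ubiquitin. Its presence somehow helps, so an inactive protein looks active.

Beetle larvae lacking a digestive enzyme offer a similar puzzle. Feeding them the enzyme improves survival, but boiled enzyme helps somewhat too, probably as easily reached food. Comparison with the plain liquid exaggerates what catalysis achieves. In both cases, omission takes away more than the property in question.

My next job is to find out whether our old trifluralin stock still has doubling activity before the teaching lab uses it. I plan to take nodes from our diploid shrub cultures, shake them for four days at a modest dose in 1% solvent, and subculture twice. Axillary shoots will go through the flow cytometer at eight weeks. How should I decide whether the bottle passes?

If I compare these shoots with the stock cultures, I remove four days of solvent and agitation along with the drug. Trifluralin's action corresponds to the proteins' chemistry, and the soak to their mere presence. Any doubling from the soak would count in the bottle's favour, so a dead stock could pass.

That is a real possibility. Shaking in solvent can give tetraploids and mixoploids without an antimitotic, perhaps through stress, though the evidence is from one species.

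Since my concern is delivery, I don't need an equivalent of boiled enzyme. I'll shake an equal batch in 1% solvent for the same four days, subculture it alike, and measure ploidy in about sixty shoots per group, one per node. The bottle passes only if its yield exceeds the control's by Fisher's exact test. Otherwise, I'll record its activity as unproven.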